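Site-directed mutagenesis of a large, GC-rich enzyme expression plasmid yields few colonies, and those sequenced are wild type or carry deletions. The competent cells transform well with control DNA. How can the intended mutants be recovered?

I would stop amplifying the whole plasmid and mutate a small fragment instead. Long, GC-rich templates amplify poorly, leaving mostly surviving parental DNA and shortened products to transform.

Choose unique restriction sites spanning about 0.5 to 1.5 kb around the mutation. Amplify two pieces that overlap at the mutation, with 20 to 30 bp overlaps to each other and the vector, and join them to the digested, gel-purified backbone by Gibson or HiFi assembly. Use Q5 with GC enhancer, or another proofreading polymerase with 3 to 5% DMSO or 1 M betaine, denaturing at 98 °C and running an annealing gradient. A backbone-only control will show the background.

If you retry whole-plasmid PCR, use back-to-back primers, 1 to 5 ng of template, about 25 cycles and 30 to 40 seconds per kb. Proceed only if a gel shows full-length product. Digest with DpnI for 1 to 2 h, then phosphorylate and ligate. Colonies from a no-polymerase control reveal surviving template, which must come from a dam-positive strain to be cut.

If deletions persist despite clean fragments, suspect instability in the bacteria. Use NEB Stable or Stbl3 at 30 °C and pick small colonies too. For a region that won't amplify, order the mutant fragment synthesised. Confirm final clones by whole-plasmid sequencing, since a local read misses distant deletions.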